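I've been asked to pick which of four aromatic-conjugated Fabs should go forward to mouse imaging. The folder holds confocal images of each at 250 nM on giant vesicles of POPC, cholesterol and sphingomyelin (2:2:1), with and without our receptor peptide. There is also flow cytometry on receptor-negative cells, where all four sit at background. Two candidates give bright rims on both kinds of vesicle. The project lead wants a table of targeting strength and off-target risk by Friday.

I could subtract the peptide-free signal and flag those two as risky, but the cells disagree. Cholesterol's small headgroup probably exposes hydrophobic sites to the aromatics, while cells probably shield theirs with a glycocalyx. Both columns of my table could be inflated, and subtraction won't supply the missing coat. I need new vesicles before ranking anything.

I'll titrate DSPE-PEG2000 from 0 to 5 mol% in peptide-free vesicles, keeping the other lipids at 2:2:1. After 15 minutes with the stickiest conjugate at 250 nM, I'll divide equatorial rim intensity by background for at least 20 vesicles per level. I want the lowest level that matches unmodified Fab, probably near 3 mol%.

Then I'll add anchored peptide before electroformation, one per 250 lipids, and compare all the Fabs on epitope, alanine-mutant and peptide-free vesicles. Only the epitope should light up. PEGylated POPC with epitope will be my positive control, since unmodified Fab may miss a membrane-proximal epitope in cholesterol-rich bilayers.

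The evidence for this recipe is narrow, and affinities may differ on cells, so I'll confirm the ranking on receptor-positive and receptor-negative lines.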